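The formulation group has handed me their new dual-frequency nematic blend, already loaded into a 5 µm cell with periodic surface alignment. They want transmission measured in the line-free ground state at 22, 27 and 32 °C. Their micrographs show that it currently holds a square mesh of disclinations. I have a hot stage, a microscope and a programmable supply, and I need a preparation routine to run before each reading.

What counts is the texture left after the field is gone. I could stand the director up at low frequency, but an energy barrier separates the textures, and pieces of mesh may come back on relaxation. Extra voltage would not dependably prevent that. I need to destabilize the lines first, using the strong director fluctuations near crossover.

Crossover climbs with temperature, so I will locate it at each setpoint by finding where the field's aligning effect reverses. Then I will start well above it at around 8 Vrms and ramp down through it over tens of seconds, keeping the amplitude fixed and watching for breakup. I will wait below crossover until the view is mostly vertical and empty of lines before cutting the drive. Heating goes roughly as frequency times voltage squared, so I should keep both modest.

I have no failure rate to rely on, and this blend is untested. I will therefore cycle it several times and look at zero field, with the polarizers out too. Any periodic remnants mean a slower ramp or slightly more voltage.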